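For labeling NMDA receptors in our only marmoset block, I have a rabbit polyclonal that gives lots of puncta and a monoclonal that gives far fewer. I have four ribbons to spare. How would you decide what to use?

I'd lean toward the monoclonal, but choose mainly by the fraction of each antibody's puncta that lie at synapses. The polyclonal's extra puncta could be background, or the monoclonal could be missing real receptors. Counts depend on concentration, whereas a good antibody's fraction tends to hold steady because dilution removes synaptic and nonsynaptic puncta together. Check the targets first, because a GluN1 antibody should label more synapses than one against a single GluN2 subunit, and confirm that the epitopes are conserved in marmoset.

On the first ribbon, apply both together if their hosts differ, with PSD-95 and synapsin or VGluT1 as species and channels allow. Otherwise, use one ribbon each. Use fresh sections, since stripping could bias the comparison.

For each antibody, measure the fraction of puncta at PSD-95 and the density of labeled synapses, then repeat with the receptor channel rotated 180 degrees to estimate chance. Normalize each channel to its own mean and SD, and count only puncta that persist across adjacent sections. Good labeling is scarce over nuclei and empty resin.

Favor the higher fraction, using density to break a tie. Spend the next ribbon on improving the favorite, trying the monoclonal two to three times stronger overnight or the polyclonal that much weaker. Choose a dilution that preserves synapse density unless the fraction improves substantially, since an overdiluted stain can look just as specific while missing most synapses. The fraction may be less steady with untested antibodies in marmoset, so measure both again. A hydrophobic barrier lets you reserve a few sections for a control without primary.

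Keep what remains for confirmation or, if neither convinces, another GluN1 antibody, screened first on similarly embedded mouse tissue.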